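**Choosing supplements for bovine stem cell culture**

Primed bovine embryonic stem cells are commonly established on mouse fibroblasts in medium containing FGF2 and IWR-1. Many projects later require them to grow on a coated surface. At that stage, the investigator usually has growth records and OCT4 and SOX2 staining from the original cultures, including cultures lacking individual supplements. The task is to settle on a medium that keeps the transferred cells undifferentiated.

Marker patterns arise from the combined signals of the medium, the substrate and every cell in the dish. On feeders, omitting IWR-1 extinguishes OCT4 and SOX2 within four to five passages, apparently because the fibroblasts contribute WNT. Carrying that conclusion into a new system can overstate the need for the inhibitor. Reassess it as follows.

1. **Establish a reference.** Adapt at least two lines to vitronectin in N2B27 containing 1% low-fatty-acid bovine serum albumin, 20 ng/mL each of FGF2 and Activin A, and 2.5 µM IWR-1. Passage at 1:5 to 1:10 every three to four days, seeding with 10 µM Y-27632. Monolayer growth is normal.
2. **Combine withdrawal with a WNT challenge.** This is the decisive step. Maintain cultures in IWR-1, in 3 µM CHIR99021, in both and in neither for four to five passages. Include withdrawal on feeders as a positive control.
3. **Compare growth and staining.** Feeder-free cells given neither compound should resemble the reference. CHIR99021 should abolish both markers unless IWR-1 accompanies it. Such cells remain sensitive to WNT, but their surroundings supply too little to disturb them.
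4. **Check for exceptions.** Outcomes are not uniform among laboratories. If your line loses markers with neither compound, restore IWR-1 and examine residual feeders and endogenous WNT activity.
5. **Omit each growth factor separately.** Expect death after about two passages without FGF2, and differentiation without Activin A. TGFβ1 at 3 ng/mL does not substitute for Activin A.
6. **Validate permanent changes.** Support for omission is short-term, so confirm stability beyond 30 passages, karyotype and differentiation capacity without IWR-1.

Retain the inhibitor for derivation and feeder culture, and do not extrapolate to other species or pluripotent states. The role of the feeders remains an inference, since the transfer also changes the substrate and introduces Activin A. To test it, equalize Activin A and apply feeder-conditioned medium with and without IWR-1.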